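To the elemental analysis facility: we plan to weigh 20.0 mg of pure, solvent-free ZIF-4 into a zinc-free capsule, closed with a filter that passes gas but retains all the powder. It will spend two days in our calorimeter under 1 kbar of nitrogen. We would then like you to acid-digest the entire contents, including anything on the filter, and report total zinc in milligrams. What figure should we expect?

Powder blowing away during venting is the usual worry, but your filter keeps it in the portion we digest.

A subtler matter is that a supposedly passive medium, present in bulk, can alter a sample that it penetrates. Compressed nitrogen does this to ZIF-4 within hours, lastingly shifting its transition and inactivating much of it, partly as a dense polymorph. Anyone normalising transition heats would have to remeasure the ambient transition and phase fractions first.

Your answer, however, depends only on the number of zinc atoms. A change of phase removes none, and retained gas cannot affect a weight taken beforehand. ZIF-4 is about 32.8% zinc by mass, so expect about 6.6 mg. Send the capsule as it is, and we will run our ordinary digestion with the usual blanks and standards.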